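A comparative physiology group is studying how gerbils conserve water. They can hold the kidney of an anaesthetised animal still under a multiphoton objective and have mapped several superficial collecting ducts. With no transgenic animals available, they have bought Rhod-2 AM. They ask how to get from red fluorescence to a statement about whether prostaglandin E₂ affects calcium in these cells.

Fluorescence above background equals dye amount times calcium-dependent brightness, so empty cells report nothing. Dye placed beneath the capsule enters proximal tubules yet scarcely labels ducts, even with anion transport blocked. Hence, introduce it through a micropuncture pipette into distal lumens or surrounding interstitium. The evidence is limited and comes from mice, so verify gerbil duct staining against uninjected regions.

Brightness, in turn, reflects both treatment and natural oscillations, which can reach around three times rest. Hence, normalise to the troughs, average over equal periods before and after dosing, and subtract the change seen with vehicle.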